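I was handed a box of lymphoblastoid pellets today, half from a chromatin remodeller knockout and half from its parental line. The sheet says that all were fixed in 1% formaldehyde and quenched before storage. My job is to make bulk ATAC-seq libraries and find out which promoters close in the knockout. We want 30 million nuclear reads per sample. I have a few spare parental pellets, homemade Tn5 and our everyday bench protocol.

Fixation reverses the way ATAC-seq signal responds to tagmentation temperature. Going from 37 °C to 55 °C weakens transcription start site (TSS) enrichment in native nuclei, but strengthens it by something like 50% in fixed ones. Perhaps crosslinks protect the chromatin from heat, though that is conjecture. Following our everyday 37 °C protocol would probably blunt my promoters, so 55 °C is my working choice.

The basis for this is slim, so I will try both temperatures on the spares. Each reaction needs 20,000 permeabilised nuclei in 6.6 µL PBS with 0.04% BSA. To those I will add 10 µL 2× Omni buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL of our loaded Tn5, matched in activity to commercial enzyme. The tubes will sit still in a thermocycler for 30 minutes. Next comes 60 µL of 10 mM Tris, pH 8.5, carrying 0.067% SDS and 1.33 mg/mL proteinase K, followed by 15 hours at 65 °C and 1,000 rpm. Then I can purify the DNA and finish the libraries.

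Once I have reads, I will pile them up around TSSs and divide the summit by the coverage 2 kb out. Beside that I will put the mitochondrial share, the share of nuclear reads in pooled peaks and coverage of our target promoters. A tie on reads in peaks will not discourage me, since that measure misses this gain. I will not pick a winner by sub-nucleosomal fragments.

Heat will cost me some extra mitochondrial reads and a sliver of enhancer coverage, which this project can afford. If mitochondria take half, I need at least 30 million / (1 − 0.5), or 60 million reads each. Both genotypes will get the same temperature, or I could blame the knockout for motif differences that I created.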